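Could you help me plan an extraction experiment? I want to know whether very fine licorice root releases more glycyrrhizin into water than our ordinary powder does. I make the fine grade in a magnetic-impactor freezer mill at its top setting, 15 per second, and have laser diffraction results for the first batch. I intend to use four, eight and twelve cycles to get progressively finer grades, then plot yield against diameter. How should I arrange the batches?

First make sure your grades will differ in size. At top rate, these mills can stall at a fairly coarse powder, so all three batches could be alike, with the longest run possibly the coarsest. Similar yields would then tell you little about fineness.

Hold the vial load constant and grind at 8, 10, 12 and 15 per second for four 3-minute cycles, precooling for 5 minutes and cooling for 1 minute between cycles. Compare D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. This mean suits extraction because it reflects surface area per volume. A middle rate may roughly halve it, although that expectation rests on little evidence, so repeat the winner and adjacent settings with new root.

At the winning rate, try cycles of 1 to 5 minutes and pick durations that give clearly separated sizes. Mill independent batches of each grade, extract them identically alongside your ordinary powder, and plot yield against measured diameter. Avoid roasting as a grinding aid, since it alters composition and solubility.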